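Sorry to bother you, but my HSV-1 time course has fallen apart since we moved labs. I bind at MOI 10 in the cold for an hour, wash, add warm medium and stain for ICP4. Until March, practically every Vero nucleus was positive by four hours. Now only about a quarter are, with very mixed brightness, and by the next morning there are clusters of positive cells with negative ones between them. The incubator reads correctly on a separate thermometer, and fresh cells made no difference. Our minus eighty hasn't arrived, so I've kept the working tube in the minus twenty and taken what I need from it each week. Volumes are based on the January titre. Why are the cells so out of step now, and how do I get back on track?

Your working stock has almost certainly lost titre. HSV-1 keeps poorly at minus twenty, and weekly thawing makes it worse. A quarter of cells positive implies an effective MOI near 0.3, and the overnight clusters are secondary spread from those cells.

- Retire that tube. Get an aliquot kept at minus eighty, or grow fresh stock at MOI 0.01.
- Plaque titrate the replacement on Veros, with the old tube alongside. For a same-day check, compare equal volumes using your four-hour ICP4 stain.
- Store single-use aliquots in a neighbour's minus eighty or vapour-phase nitrogen, and base volumes on a thawed aliquot's titre.

Thaw quickly at 37°C, then keep on ice. At a true MOI of 10, your existing protocol should bring the cells back into step.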